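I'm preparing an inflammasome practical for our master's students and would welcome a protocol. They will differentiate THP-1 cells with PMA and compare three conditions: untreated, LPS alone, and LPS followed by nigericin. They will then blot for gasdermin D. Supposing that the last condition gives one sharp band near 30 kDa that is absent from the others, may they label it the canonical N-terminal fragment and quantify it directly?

Yes, they may. Assigning a band of this size becomes difficult when THP-1 cells are infected with mycobacteria. Those cells yield two GSDMD bands at 30–32 kDa, both seen by two different antibodies, and only the upper runs with the fragment induced by LPS plus nigericin. Your students' cells receive only LPS and nigericin, the very treatment that defines the canonical fragment. Their sample is the reference, so the usual reading holds.

Here is the plan I would hand out.

1. Seed equal numbers of cells and differentiate all wells together. Allow a full set of three conditions for each pair of students.

2. Add 100 ng/mL LPS to the two treated conditions for 4 hours. Give one of them 20 µM nigericin for a further 30 minutes, and give the other wells the same volume of vehicle.

3. Harvest all wells at the same time and in the same way. Lyse on ice with protease inhibitors, taking care not to discard cells that have detached.

4. Measure protein concentration and load equal amounts on a 12% Bis-Tris gel beside a ladder.

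5. Transfer, record a total-protein stain, and probe with an antibody that recognizes the GSDMD N-terminal region. Full-length protein should appear near 53 kDa.

6. Choose an exposure in which the bands are not saturated. Draw a box around the band near 30 kDa, use an identical box at that height in the other lanes, and subtract local background.

7. Divide each value by the total-protein signal for its lane. Have the class plot these normalized values, because a fold change over an empty control lane is mostly a measure of noise.

With one well-resolved band, ordinary densitometry is all the analysis requires. Have the students label it as the canonical GSDMD N-terminal fragment and report its intensity for each condition.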